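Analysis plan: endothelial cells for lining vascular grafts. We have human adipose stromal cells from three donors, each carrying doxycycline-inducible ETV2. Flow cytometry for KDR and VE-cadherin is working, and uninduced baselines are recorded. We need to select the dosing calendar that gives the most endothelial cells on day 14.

We will compare one, two and four short pulses, ten continuous days followed by withdrawal, and uninterrupted induction. On day 14, we will score viable yield and early and mature markers within each donor.

We will not assume that yield rises with exposure. This factor normally acts briefly, and in zebrafish muscle, four inductions 12 hours apart essentially erase the target reporter response that one produces. Cultured human cells, however, can convert during days of continuous induction, and withdrawal can improve maturation. The difference is unexplained, so our own comparison will decide the schedule.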